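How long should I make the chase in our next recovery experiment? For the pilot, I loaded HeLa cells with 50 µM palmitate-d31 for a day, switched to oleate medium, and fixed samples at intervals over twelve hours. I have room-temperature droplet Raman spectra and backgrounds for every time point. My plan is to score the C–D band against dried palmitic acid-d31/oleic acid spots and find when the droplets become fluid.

Change your references before choosing a time. Your starting droplets may have an ordered band that those spots cannot reproduce, which would distort early recovery. Such droplets resemble nearly pure dipalmitoylphosphatidylcholine-d62 (DPPC-d62).

Measure dried mixtures containing x = 0–8 parts dioleoylphosphatidylcholine per part DPPC-d62, and verify that they match your first and last samples. Interpolate their normalized bands, then fit each droplet as a scaled reference plus background and a sloping baseline. Choose the time when x stops rising appreciably, ignoring small changes at high x. Starting droplets that peak below pure DPPC-d62 should be reported as out of range.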